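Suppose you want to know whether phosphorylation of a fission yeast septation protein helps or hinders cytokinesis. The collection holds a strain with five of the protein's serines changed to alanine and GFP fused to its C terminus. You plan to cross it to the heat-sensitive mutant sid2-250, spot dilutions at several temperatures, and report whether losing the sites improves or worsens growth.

1. Rebuild the five substitutions at the native locus, without GFP, in the background of your sid2-250 strain. Crossing the stored strain tests substitutions, tag and strain history together. In W303 budding yeast, untagged net1-6cdk suppresses several mitotic exit mutants, while a Myc-tagged version is briefly reported to worsen two. The tag or a hidden strain difference could be responsible. No such reversal is established in fission yeast, so check your own case.

2. Sequence the allele and confirm any known phenotype, to verify the construction. A tagged allele can share that phenotype and still behave differently in crosses.

3. Cross both versions to sid2-250 in one background. Spot tenfold dilutions beside the single mutants on the same plates, at temperatures that would expose better or worse growth.

4. Compare the versions. Agreement means GFP isn't deciding this interaction. If they differ, add a GFP-tagged wild type and independent isolates to separate the possible causes.

5. Report the interaction of the untagged allele, because that is the one that tests the substitutions.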